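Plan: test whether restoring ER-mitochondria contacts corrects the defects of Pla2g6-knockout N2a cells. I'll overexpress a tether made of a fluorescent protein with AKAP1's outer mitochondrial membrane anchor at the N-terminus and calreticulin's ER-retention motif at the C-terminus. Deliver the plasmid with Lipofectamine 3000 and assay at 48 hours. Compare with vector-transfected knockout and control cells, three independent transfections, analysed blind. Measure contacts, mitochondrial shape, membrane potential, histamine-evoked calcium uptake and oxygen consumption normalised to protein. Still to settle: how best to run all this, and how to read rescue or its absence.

Let's follow the tether from the ribosome. Its AKAP1 anchor inserts into the outer mitochondrial membrane, leaving the fluorescent protein and C-terminus in the cytosol. That C-terminus carries calreticulin's retention motif, KDEL, which works inside the secretory pathway, where a receptor with a lumen-facing binding site retrieves proteins from the Golgi. Our KDEL is on the wrong side of the membrane and cannot insert into it. We have made a fluorescent mitochondrial coat with nothing to grip the ER.

Could overexpression also put protein away from contacts? Here essentially all of it lacks a reason to gather there, so lowering the dose won't help. With a working tether, dose would matter, because excess can cluster mitochondria, wrap them in ER and overload them with calcium.

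Then we follow the signal into the final number. Imaging lets us select expressing cells, whereas oxygen consumption and protein include untransfected ones. At 50% transfection, we would see roughly half of any respiratory rescue.

As designed, we should expect no tether-driven rescue. That would say nothing about whether contacts matter, and any improvement couldn't be credited to bridging. We should first replace KDEL with a C-terminal ER tail anchor, such as that of yeast Ubc6, and use a mitochondrial-anchor-only construct as the matched control in both genotypes. We then titrate expression and confirm, ideally by electron microscopy, that contact extent and gap width approach control values at 48 hours. After that we measure shape, potential and calcium uptake in expression-matched cells, checking that histamine releases comparable ER calcium, and enrich for expressing cells for respirometry if needed.

If contacts and function both recover, contact loss probably contributes to the defects. If contacts recover alone, bridging is insufficient over that period. If contacts don't recover, we haven't tested the hypothesis.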